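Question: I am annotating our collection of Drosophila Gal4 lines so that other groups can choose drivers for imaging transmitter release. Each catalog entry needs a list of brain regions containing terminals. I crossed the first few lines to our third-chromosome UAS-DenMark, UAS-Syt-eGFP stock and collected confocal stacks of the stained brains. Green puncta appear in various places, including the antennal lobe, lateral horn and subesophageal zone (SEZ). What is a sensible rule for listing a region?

Best answer: List a region only when its signal exceeds what the reporter produces without a driver. This matters most in the SEZ, where this reporter can give aberrant green staining with unrelated drivers, apparently independently of Gal4. Scoring every green region could send people looking for terminals that do not exist. Requiring sparse expression or agreement among brains will not help, since all your flies inherit the same reporter.

1. Most importantly, cross that exact stock to flies lacking Gal4. Stain the offspring alongside your catalog samples and image them with identical settings. Leaving out the primary antibody cannot do this job, because it does not test for unwanted GFP expression.
2. Line up the SEZ images from your unrelated drivers. Suspect any green pattern that keeps returning.
3. Trace each line separately with a membrane marker, ideally in single-cell clones. Check that the puncta follow its branches in individual optical sections, because projections can overlay unrelated fibers.
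4. Accept signal only if it follows those branches and is either missing from the same site in controls or clearly stronger. Set the cutoff from the variation among control brains, and apply this rule to the other regions too.
5. Resolve doubtful entries with another presynaptic marker, such as tagged Bruchpilot-short, with its own driverless cross.

Avoid striking the SEZ from every entry. Real terminals, including those of neurons ascending from the ventral nerve cord, can lie amid the background. For now, enter "SEZ puncta were seen but not scored as output, because the reporter can label this region aberrantly." If the controls reproduce the pattern, label it as background in the image legend. Output there would remain unproven, though still possible.

The evidence for this artifact is thin and qualitative, and its cause, strength and occurrence in other insertions are unknown. If your own controls have a blank SEZ, you can drop the concern.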